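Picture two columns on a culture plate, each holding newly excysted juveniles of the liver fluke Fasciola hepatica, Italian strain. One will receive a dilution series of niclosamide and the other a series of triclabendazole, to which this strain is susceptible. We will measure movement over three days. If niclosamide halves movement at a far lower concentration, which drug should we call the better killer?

Most of you would choose niclosamide. Yet in these juveniles it stops all movement while leaving most staining alive at three days, whereas 40 µM triclabendazole kills essentially all. Your curves therefore rank motility inhibition only.

To compare killing, wash the same flukes and stain with fluorescein diacetate, which turns viable flukes green, and propidium iodide, which turns dead ones red. Confirm that solvent controls are green and killed controls red, first trying that triclabendazole dose for the latter. Then choose by red-only counts exceeding solvent across replicate wells.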